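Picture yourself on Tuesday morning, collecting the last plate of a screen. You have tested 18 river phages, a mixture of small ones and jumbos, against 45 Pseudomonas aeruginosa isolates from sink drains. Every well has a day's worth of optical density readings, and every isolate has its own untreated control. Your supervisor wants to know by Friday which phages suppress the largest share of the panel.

Your biggest decision is where to stop adding up the area. Convention says to stop when the untreated bacteria reach stationary phase. But think about a well that grows normally, sits at the top for a while and then crashes overnight. You have just thrown away the crash. Repeat that across the panel, and you may discard your broadest phage.

So give everyone the same clock, from infection to hour 24. Put the treated area over the untreated area, and call the isolate susceptible below 0.8, once you have seen that your controls are tighter than that. Then count isolates. Your supervisor can have speed too, as a separate figure: the moment the running ratio first dips beneath 0.8.

You may worry that regrowth will hide the fast killers. Usually a phage that holds growth back for many hours has already removed enough area to pass.

I should warn you that we know this late behavior from just two related jumbos, and nobody has shown that 24 hours is ideal. Run the early cutoff as well, and look at the curves that switch sides. Then confirm your hits on plates, using 0.3% top agar before giving up on a jumbo.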